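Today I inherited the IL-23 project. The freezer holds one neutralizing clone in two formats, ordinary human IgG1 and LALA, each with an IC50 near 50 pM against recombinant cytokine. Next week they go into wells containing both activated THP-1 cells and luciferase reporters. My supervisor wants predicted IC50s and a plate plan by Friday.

My first question is what changes for the antibody. So far it has had time to bind before meeting any cells. Now it must catch fresh, locally concentrated IL-23 for hours, which is probably harder even at equal bulk levels. The IgG1 can compensate by sitting on the producers' CD64. So I'll predict about 50 pM for IgG1 and about 500 pM for LALA, allowing 250-1,000 pM. Had I left LALA at 50 and credited IgG1 with a gain, both guesses could be tenfold low.

I'll first repeat the baselines by premixing with conditioned medium, using the same luciferase readout. If they hold, my top dose is 100 times the highest expected IC50, or 100 nM. Twelve threefold points take me below 1 pM.

The THP-1 cells need 10 ng/mL IFNγ overnight, then a CD64 stain. Each well of the 96-well plate gets 250,000 of them and 20,000 reporters, with antibody and 8 µg/mL R848 going in together. An antibody-free time course will locate the peak, probably near 16 hours, and I'll read then.

For analysis, I'll fit four-parameter curves, check both plateaus, and average log IC50s over independent runs. I want each format's shift from baseline beside the ratio between formats, since the ratio alone hides which one moved.

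The matched pair already tests the Fc, and I'll add a reverse swap if we have a clone that began as LALA. Differences should appear only in co-culture. IL-23 transcripts will reveal altered production, and blocking CD64 should push IgG1 toward LALA.

I should label these numbers as range-finding estimates. They rest on one cytokine and one producer line, and the mechanism is inferred, so my blocking control matters. I wouldn't expect the advantage with producers lacking Fc receptors, human IgG could shrink it, and clinical benefit is unproven.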